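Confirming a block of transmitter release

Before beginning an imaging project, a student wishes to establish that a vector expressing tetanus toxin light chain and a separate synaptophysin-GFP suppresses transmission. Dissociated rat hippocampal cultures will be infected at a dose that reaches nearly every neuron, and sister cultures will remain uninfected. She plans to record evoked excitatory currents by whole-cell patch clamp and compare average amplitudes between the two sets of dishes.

Reporter fluorescence can mislead when sparsely infected cultures are scored terminal by terminal. Many terminals lacking intact VAMP2 show no GFP there, so an unlabeled neighbor cannot simply be declared active. This student, however, is comparing whole cultures. No terminal is classified by its fluorescence, and her control dishes receive no toxin. The standard recording comparison is sound.

She should record from both groups at the same age, alternating between infected and uninfected dishes. The bath solution, holding potential and stimulation protocol should be identical, as should the criteria for cell health and access resistance. For each cell, she should average the response over repeated stimuli, including trials with no response, since failures are part of the effect being measured. She can then summarize the cells within each preparation and compare conditions across independent preparations.

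A large reduction in evoked current in healthy infected cultures is the expected sign of blocked release. She should make the recordings as planned, with the uninfected sisters as her controls.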